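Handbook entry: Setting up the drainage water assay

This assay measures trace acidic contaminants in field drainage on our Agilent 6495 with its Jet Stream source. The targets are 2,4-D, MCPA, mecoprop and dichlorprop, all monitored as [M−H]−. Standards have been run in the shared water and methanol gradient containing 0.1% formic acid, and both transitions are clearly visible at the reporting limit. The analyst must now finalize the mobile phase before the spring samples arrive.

1. Check the compound classes first, because they determine how much the additive matters. On this source, most sartans give about ten times more [M+H]+ signal with 1 mM ammonium fluoride than with 0.1% formic acid.
2. Note that these four targets are phenoxy acid herbicides in negative mode. Expect the additives to differ by only tens of percent for this class.
3. Keep 0.1% formic acid, since sensitivity is adequate and there is no large loss to recover.
4. Calibrate and check spiked extracts as usual, because standards cannot reveal matrix suppression.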